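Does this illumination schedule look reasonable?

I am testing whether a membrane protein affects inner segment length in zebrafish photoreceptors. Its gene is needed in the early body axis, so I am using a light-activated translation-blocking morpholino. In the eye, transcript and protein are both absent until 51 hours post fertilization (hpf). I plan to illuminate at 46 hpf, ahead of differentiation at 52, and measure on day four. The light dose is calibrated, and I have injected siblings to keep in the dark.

Yes, go ahead at 46 hpf. Illumination has to come much earlier, sometimes by nearly a day, when the cells already hold protein that must decay after translation stops. That is the concern with polarity proteins carried over from the early retina. Your gene does not turn on in the eye until 51 hpf, so there is no stock to clear, and the morpholino will be free hours before the first transcripts appear. Confirm the knockdown by staining as you normally would, and compare inner segment lengths with those of the dark siblings.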